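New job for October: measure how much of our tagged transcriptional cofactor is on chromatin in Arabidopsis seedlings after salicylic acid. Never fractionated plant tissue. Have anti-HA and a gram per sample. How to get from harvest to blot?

I'd isolate nuclei, extract them with mild salt, and blot the released and chromatin fractions beside the total. A gram is plenty. Cofactors can wash off chromatin even while histones stay put, so pilot 75, 150 and 300 mM NaCl on spare tissue first.

Treat seedlings with 0.5 mM salicylic acid or mock at the same time of day, trying 1, 3 and 6 hours initially. Include untagged plants and save tissue to confirm PR1 induction. Blot dry, freeze in liquid nitrogen and grind finely.

Keep everything cold, with protease inhibitors, 5 mM mercaptoethanol and, if the protein is unstable, 50 µM MG132. Suspend the powder in 20 mL of 0.4 M sucrose, 10 mM Tris pH 8 and 10 mM magnesium chloride. Save a total aliquot, filter through two layers of Miracloth and spin at 3,000 g for 20 minutes. Resuspend in 1 mL of the same buffer with 0.25 M sucrose and 1% Triton X-100, spin at 2,000 g for 10 minutes, and repeat until the pellet loses its green. A soft paintbrush resuspends nuclei gently.

Extract for 20 minutes in 100 µL of 20 mM HEPES pH 7.5, 2 mM EDTA, 0.5% Triton and your chosen salt. Spin at 16,000 g for 10 minutes and keep the supernatant. Wash the chromatin pellet once, sonicate in 100 µL of SDS sample buffer and heat at 95°C for five minutes.

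Load about 15 µL for HA and much less for histone H3, which saturates easily. Probe UGPase or PEPC for cytosolic carryover. Compare chromatin HA relative to H3 across three biological replicates, alongside total HA, since salicylic acid may change abundance too.

If the cofactor washes off even at low salt, vacuum infiltrate fresh seedlings with 1% formaldehyde for 10 minutes, quench with 125 mM glycine, and extend the final heating to 20 to 30 minutes. If that fails, the cleavable protein crosslinker DSP at 1 mM may hold an indirectly bound cofactor, provided you omit reducing agents until the sample buffer. Washout varies between labs and DSP may not work in seedlings, so check retention and cytosolic carryover against uncrosslinked tissue. If you know the cofactor's target promoters, ChIP-qPCR is more sensitive to local recruitment.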